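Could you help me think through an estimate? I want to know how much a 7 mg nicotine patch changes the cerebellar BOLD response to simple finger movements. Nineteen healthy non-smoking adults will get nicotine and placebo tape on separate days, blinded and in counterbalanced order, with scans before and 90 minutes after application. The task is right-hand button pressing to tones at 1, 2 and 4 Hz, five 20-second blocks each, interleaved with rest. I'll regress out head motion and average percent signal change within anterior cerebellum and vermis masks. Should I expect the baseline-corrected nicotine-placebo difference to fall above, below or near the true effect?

My first thought is that nicotine can speed tapping, and more movement gives more cerebellar signal. But the tones set the rate, and even 4 Hz is within a healthy adult's ability. A 10% change would mean eight extra or missed presses in each fastest block, whereas I'd expect mainly small shifts in timing. The button logs can confirm that.

I also wonder about blood vessels, since nicotine could alter resting flow or vascular responsiveness, and neither placebo nor the earlier scan would cancel that. However, a 7 mg patch releases its dose over many hours, giving roughly a few nanograms per millilitre of plasma at 90 minutes. I'd expect little change in neurovascular coupling at that exposure. It would matter chiefly if I interpreted a very small difference as purely neural, and the quantity you want is the BOLD change itself.

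I would expect your estimate to fall near the true effect, with no strong reason for bias in either direction. Baseline correction handles day-to-day offsets, and placebo handles practice and elapsed time. The estimate applies to 90 minutes after application, when nicotine levels are probably still rising, and the effect itself may be small.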